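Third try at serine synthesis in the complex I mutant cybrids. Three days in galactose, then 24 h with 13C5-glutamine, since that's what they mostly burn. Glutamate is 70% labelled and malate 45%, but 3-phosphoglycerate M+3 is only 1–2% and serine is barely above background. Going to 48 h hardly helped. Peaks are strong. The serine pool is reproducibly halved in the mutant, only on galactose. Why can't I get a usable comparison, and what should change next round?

Your tracer barely reaches the pathway. Glutamine carbon must pass through PEP carboxykinase and lower gluconeogenesis to become serine. With malate at 45% and 3-phosphoglycerate (3-PG) at 1–2%, that route contributes little, and longer labelling won't fix it.

After three days in galactose, spike concentrated 13C6-glucose into the existing medium and quench triplicates at 10 and 30 minutes. Glucose labels 3-PG quickly, and a defect established over days can survive minutes of exposure. Pilot the lowest dose that labels 3-PG well, and include unlabelled wells for natural abundance correction and a PHGDH inhibitor such as NCT-503 to check pathway dependence.

If 3-PG labelling is similar between lines, lower phosphoserine and serine M+3 fractions point to a downstream block. If it differs, divide by the 3-PG fraction as a rough correction. This compares handling of new glucose, not flux on galactose, and could miss a quickly reversed defect, so check unpulsed wells for raised 3-PG and depleted phosphoserine.

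To cross-check without glucose, replace the glutamine with alpha-15N-glutamine (not amide-labelled), which labels serine through PSAT1. Pilot 2, 8 and 24 hours, comparing serine M+1 relative to glutamate M+1 while labelling is still rising. 13C-galactose is a weaker fallback because it enters glycolysis slowly.

Medium serine rapidly dilutes newly made serine. Use dialysed serum and measure labelled serine in the spent medium too. If labelling stays low, favour the 30-minute point or briefly reduce serine and glycine equally in both lines, watching mutant viability.

The halved pool could reflect less synthesis, less uptake or greater consumption. PHGDH needs NAD+, so test whether 1 mM alpha-ketobutyrate restores it. If labelling is similar between lines, use a separate 13C3-serine pulse to compare uptake and use.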